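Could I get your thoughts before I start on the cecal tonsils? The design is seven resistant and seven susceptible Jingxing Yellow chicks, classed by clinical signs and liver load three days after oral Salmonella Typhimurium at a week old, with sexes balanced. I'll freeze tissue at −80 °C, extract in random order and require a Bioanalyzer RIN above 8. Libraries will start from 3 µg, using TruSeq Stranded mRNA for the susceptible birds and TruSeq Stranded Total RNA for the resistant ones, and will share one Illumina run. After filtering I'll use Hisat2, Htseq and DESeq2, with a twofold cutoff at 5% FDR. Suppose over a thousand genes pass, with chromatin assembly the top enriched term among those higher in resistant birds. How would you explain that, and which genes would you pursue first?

My first thought is that chromatin assembly could reflect proliferating lymphocytes in the resistant birds, but I want to follow what each step does to the RNA. Freezing, randomised extraction and the shared run treat both groups alike, and the RIN threshold limits degradation bias. The library kits, however, differ exactly along the line of your comparison.

The oligo-dT beads in the mRNA kit remove ribosomal RNA, but they also discard other transcripts lacking a poly(A) tail. The Total RNA kit removes ribosomal RNA by hybridisation and keeps those transcripts. Replication-dependent histone mRNAs mostly end in a stem-loop instead of a tail, and they should be plentiful in a young chick's dividing lymphoid and epithelial cells. They would be retained in resistant libraries and largely lost from susceptible ones. I would roughly expect differences of tenfold or more, far beyond your cutoff, and this multigene family dominates chromatin assembly annotations. Many small nuclear, small nucleolar and long noncoding RNAs, along with unspliced transcripts, would shift in the same direction, so a thousand hits could arise without any biological difference.

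Could the analysis rescue this? DESeq2's size factors cannot remove gene-specific capture differences, and a kit term cannot be fitted when kit and phenotype coincide. Dropping the histones would leave subtler biases throughout the list.

I would therefore explain the enrichment as a library preparation artefact and pursue none of those genes on this evidence. Since you haven't started, use one kit for all fourteen birds, either mRNA for ordinary coding expression or Total RNA with chicken-compatible depletion if histones and noncoding RNAs matter. If libraries already existed, I would remake one group's from stored RNA. Random-primed RT-qPCR on the original RNA should show the large histone difference mostly vanishing, and I would choose candidates only from the matched comparison.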